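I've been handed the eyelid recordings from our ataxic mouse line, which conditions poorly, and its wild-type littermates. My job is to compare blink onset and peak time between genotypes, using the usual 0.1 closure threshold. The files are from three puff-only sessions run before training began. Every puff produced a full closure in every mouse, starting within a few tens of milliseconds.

My first thought is that poor learners and a low threshold can be a bad pairing. With conditioned responses, a mouse that seldom makes a real one has a larger fraction of chance twitches among its detections, and their arbitrary latencies can pass for bad timing. For data like those, I'd want trial amplitude in the model.

These files hold reflex blinks, though, and each trial contains a complete closure locked to the puff. How well a mouse later learns has no bearing on which events get counted. Neither genotype's sample is diluted by small movements, and there is no size difference to adjust for.

So I'll do the ordinary comparison. I'll drop trials where the lid was already moving, measure onset and peak from puff delivery, and fit `latency ~ genotype + factor(session) + (1|mouse) + (1|mouse:session)` to each. The threshold can stay where it is. I'll send back both genotype estimates with confidence intervals, and treat any clear gap as a difference in the speed of the reflex.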